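You can't see a vulnerability if your experiment never calls on the vulnerable part. Think of zebrafish larvae on a muscle-wasting steroid. Stain them at rest and the fibres look fine, probably because they have hardly been used. Warm the larvae so that they swim, and fibres detach. The reassuring result belonged to the quiet conditions.

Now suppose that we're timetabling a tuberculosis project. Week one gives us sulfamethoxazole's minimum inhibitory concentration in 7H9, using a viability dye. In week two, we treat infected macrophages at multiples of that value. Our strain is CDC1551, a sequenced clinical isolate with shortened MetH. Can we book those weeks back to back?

Notice that we're carrying a number between environments, and any weakness exposed only in the second won't be in it. Broth is our resting fish. The challenge is vitamin B12, which broth lacks and macrophages appear to deliver. It represses MetE, the methionine synthase covering for broken MetH, so folate gets stuck and sulfonamide susceptibility soars. Your supposedly low doses might all be inhibitory.

So leave time to titrate B12, starting at 1 µM, until the inhibitory concentration stops moving. Test without B12, with it, and with it plus 1 mM methionine, always beside a MetH-intact strain. Check that the drug-free wells grow, and then book your macrophages.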